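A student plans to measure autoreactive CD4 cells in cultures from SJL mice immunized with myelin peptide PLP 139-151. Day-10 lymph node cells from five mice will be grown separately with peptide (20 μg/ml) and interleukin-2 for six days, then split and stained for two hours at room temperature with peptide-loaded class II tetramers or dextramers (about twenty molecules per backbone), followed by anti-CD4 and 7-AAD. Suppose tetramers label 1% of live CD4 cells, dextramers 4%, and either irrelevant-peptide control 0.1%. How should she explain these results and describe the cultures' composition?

Since each culture was split, both reagents saw the same cells, so the fourfold gap has to come from detection. Subtracting background gives 0.9% and 3.9%, and the equally clean controls argue against dextran stickiness.

Could the tetramer simply be running out? As a rough estimate, 100 μl at 10 nM holds 6 × 10¹¹ molecules, while 40,000 specific cells with 30,000 receptors each offer about 10⁹ sites. That is an excess of several hundredfold, so depletion is unlikely.

The more important comparison is between binding lifetime and handling time. A weak self-reactive receptor holds one peptide-MHC for roughly seconds or less, with little help from CD4, whereas washing and acquisition take tens of minutes. Label survives only if other arms keep rebinding. A tetramer can engage perhaps two or three receptors, while a dextramer reaches more and usually carries more fluorophore. Here, the tetramer misses roughly three quarters of the number the dextramer finds. Nothing shows that twenty arms reach the bottom of the affinity range, and cells can proliferate in response to interactions too weak to stain, especially at her generous peptide dose of about 13 μM. The missed cells could plausibly equal or outnumber those detected.

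Stimulation also lowers surface receptor levels within hours. Much of that should have reversed by day six, though lingering peptide could add to the undercount.

She should explain the difference by the dextramer's greater avidity and brightness, which reveal cells with weaker or fewer receptors. She should report that about 4% of live CD4 cells are detectably specific, treating this as a lower bound, and should not describe the other 96% as nonspecific. They are an unresolved mixture of bystanders and specific cells below the staining threshold. Peptide restimulation with CD154 or cytokine staining, against an irrelevant-peptide control, would help size that hidden fraction. These figures describe the expanded cultures and do not give frequencies in the mice.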